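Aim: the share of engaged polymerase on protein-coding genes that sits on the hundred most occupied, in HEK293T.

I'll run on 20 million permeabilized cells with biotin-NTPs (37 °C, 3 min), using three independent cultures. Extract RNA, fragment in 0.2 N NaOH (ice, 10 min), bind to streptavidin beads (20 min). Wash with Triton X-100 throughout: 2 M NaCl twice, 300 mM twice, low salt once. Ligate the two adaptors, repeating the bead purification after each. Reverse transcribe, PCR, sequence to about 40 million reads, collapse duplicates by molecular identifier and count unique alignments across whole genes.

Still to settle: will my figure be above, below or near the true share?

Biotin run-on labels an engaged polymerase's RNA at its 3′ end, so each polymerase contributes about one selectable fragment regardless of transcript length. Uniform losses cancel in a share. A wrong figure that reproduced across all three cultures would require a bias favouring particular genes.

The first candidate is abundant mature RNA sticking to the beads. This would inflate highly expressed genes, and molecular identifiers would not remove it. However, the RNA is fragmented, washed in high salt and detergent, and selected three times. Even a rough hundredfold enrichment per round gives a millionfold overall, ample against a starting excess of perhaps thousands to tens of thousands. Material contamination is unlikely, and would show as excess exonic and spliced reads.

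A second candidate is unequal run-on, since promoter-paused polymerases restart poorly without Sarkosyl and deeply backtracked ones may not restart at all. With the usual Sarkosyl-containing buffer, ordinary paused polymerases are recovered. The remainder would have to be both numerous and distributed very differently between the top hundred and the other genes to shift the share much. Counting across whole genes makes that unlikely.

Finally, unique alignment undercounts genes with close copies, such as histone genes and those with processed pseudogenes. This can matter for individual genes, but most nascent signal across whole genes is intronic and largely mappable, so the aggregate effect should be modest.

The figure should be near the true share. It should be calculated as deduplicated sense-strand counts in the top hundred genes divided by those in all nuclear protein-coding genes, without length normalization, because each molecule already represents one polymerase.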